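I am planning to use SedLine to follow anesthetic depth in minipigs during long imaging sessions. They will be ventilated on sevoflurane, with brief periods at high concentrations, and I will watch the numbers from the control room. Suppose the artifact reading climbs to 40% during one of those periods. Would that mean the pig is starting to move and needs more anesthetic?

Calling that movement could lead you to give more anesthetic to an animal that is already very deep. In beagles, SedLine can label heavily suppressed EEG as artifact while muscle activity is low. In minipigs, treat this as a risk to check.

Before changing the vaporizer, view the raw trace, suppression ratio and muscle activity together, and assess the pig and its blood pressure. Do so at high concentrations even if artifact is low, since that does not exclude heavy suppression.

To test your setup, compare flat and continuous stretches within each pig, with muscles quiet and electrodes undisturbed. Artifact that repeatedly follows flattening and recedes with returning activity means deep periods are being flagged. High readings in both call for a search for electrode faults or interference. Low readings in both mean suppression is escaping the flag.

Treat visible motion with high muscle activity and an unsuppressed trace as movement. Treat a flat trace with a high suppression ratio, quiet muscles and sound electrodes as suppression, and do not deepen the anesthetic.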